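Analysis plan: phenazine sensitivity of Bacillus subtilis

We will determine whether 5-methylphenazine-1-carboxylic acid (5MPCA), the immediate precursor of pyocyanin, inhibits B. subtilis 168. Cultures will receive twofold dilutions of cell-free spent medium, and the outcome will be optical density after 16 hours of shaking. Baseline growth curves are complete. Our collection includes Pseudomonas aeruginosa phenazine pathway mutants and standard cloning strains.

Spent medium will come from Escherichia coli K-12 constitutively expressing plasmid-borne phzA-G, phzM and phzS frameshifted at nucleotide 998. Disrupting phzS in Pseudomonas can leave almost no 5MPCA in the supernatant, making a susceptible target appear resistant.

We will shake the producer overnight in LB at 30 °C, maintaining selection if Bacillus tolerates the carryover. Filtered supernatants, including antibiotic-matched empty-vector controls, will receive 5 mM dithiothreitol immediately before use to increase activity. Because results differ between laboratories, we will interpret growth only after LC-MS confirms 5MPCA at m/z 239.0815.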